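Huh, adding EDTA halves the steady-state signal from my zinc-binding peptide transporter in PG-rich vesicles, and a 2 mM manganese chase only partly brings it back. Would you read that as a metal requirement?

Not yet. Partial rescue fits manganese substituting poorly for zinc, but 2 mM manganese also binds PG, can aggregate vesicles and quenches some fluorophores. EDTA releases protons as it chelates, too, and a lower plateau could reflect a weaker gradient or leakier vesicles. In low-salt buffer especially, stripping divalent cations from PG headgroups may destabilise the membrane, which a dye leakage assay would check.

I'd remove the EDTA by desalting, then compare initial rates with no metal, about 1 to 10 µM free zinc, 2 mM magnesium, or both metals, checking pH and including protein-free vesicles. Stimulation by zinc with magnesium already present supports a specific site, whereas rescue by magnesium alone suggests a membrane effect. Zinc-loaded EDTA is a useful control, as it shouldn't inhibit if chelation is the cause, but it spares the lipids' cations as well as the protein's zinc.

A folded zinc-site mutant that ignores EDTA would be the strongest evidence. Even then, the remaining half could mean that zinc stimulates transport without being essential.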